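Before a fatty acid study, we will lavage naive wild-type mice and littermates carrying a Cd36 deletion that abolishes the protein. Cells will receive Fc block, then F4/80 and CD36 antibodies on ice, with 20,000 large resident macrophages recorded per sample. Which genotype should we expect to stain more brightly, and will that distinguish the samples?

Antibody sticking to Fc receptors is the usual concern, but the block covers that.

The draft samples one compartment, whose contents reflect both arrivals and departures. Abdominal macrophage counts, for instance, can look normal despite poor migration, possibly because entry and exit slow together. Cold CD36 staining likewise misleads about fatty acid uptake: small MHCII+CD206+ macrophages stain below residents yet take up more, perhaps using receptor brought out on warming.

Reversing your comparison would require the dim cells to have receptor in reserve. Wild-type residents may conceal some, but the mutants have none anywhere. Expect positive wild types and mutants at background, and proceed as drafted.

1. Block and stain on ice.
2. Gate live F4/80-high cells.
3. Compare CD36 between genotypes.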